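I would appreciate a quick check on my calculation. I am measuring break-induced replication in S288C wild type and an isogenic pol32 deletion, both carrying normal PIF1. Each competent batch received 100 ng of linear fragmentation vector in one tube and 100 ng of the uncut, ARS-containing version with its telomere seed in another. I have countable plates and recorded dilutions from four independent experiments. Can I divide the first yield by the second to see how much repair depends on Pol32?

Yes, go ahead with that ratio. A circle carrying a telomere seed becomes a concern in pif1-m2 cells, where it can fail to produce transformants despite needing no repair. Both of your strains have normal PIF1, and this kind of control works in wild type and pol32. Divide each count by its fraction plated, then divide the linear yield by the uncut yield from the same batch. Compare mutant with wild type within each experiment, and report the mean and spread across all four. You have no reason to change plasmids.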